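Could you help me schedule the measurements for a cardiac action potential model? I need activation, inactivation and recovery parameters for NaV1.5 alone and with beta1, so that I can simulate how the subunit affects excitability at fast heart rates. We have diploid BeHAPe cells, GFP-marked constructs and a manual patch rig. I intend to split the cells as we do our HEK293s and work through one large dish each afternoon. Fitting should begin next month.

Your model needs well-clamped currents, and the HEK293 split may leave you with nothing to fit. BeHAPe membranes bleb after shear or resuspension in fresh medium, and blebs obstruct sealing.

1. Begin conditioning medium now. Culture the cells in IMDM with 10% serum until a week past confluence, then filter the medium at 0.22 µm and store it at 4°C.
2. Release the cells with Versene 24 hours after transfection. Use only conditioned medium to wash, suspend and plate them.
3. Strain them at once through 10 µm nylon, keeping pipetting slight and gentle.
4. Seed many sparse 35 mm plastic dishes for recording 12–16 hours later.
5. Finish each dish within about 30 minutes of adding bath solution, even if that means one cell.
6. Select smooth, similarly fluorescent cells. Use 1.5–2 MΩ pipettes, and require 5–10 pF capacitance, 1–12 nA currents, access below 6 MΩ and compensation above 90%.

Because you select on expression, do not model current density differences as trafficking effects. No seal success rate is established, so set your deadline after a pilot day.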